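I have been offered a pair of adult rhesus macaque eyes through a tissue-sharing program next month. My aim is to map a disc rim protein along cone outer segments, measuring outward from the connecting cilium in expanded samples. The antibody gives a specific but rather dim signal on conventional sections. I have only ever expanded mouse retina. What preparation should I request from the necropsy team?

Most people would request 15 minutes in 4% paraformaldehyde, hoping to protect a dim signal and keep the tissue expandable. That risks the very structure you are mapping. Canine outer segments break and swell after this treatment, even when their cilia appear healthy. Much longer fixation preserves them better and still allows roughly fourfold expansion.

Ask for one eyecup to spend 3 hours in 4% paraformaldehyde and then 24 hours in 2%. Have the other fixed for 15 minutes. You need both because the support comes from limited work in dogs, and your antibody could lose brightness.

Cut unfrozen punches at equal distances from the fovea and process them alike, including all 90 minutes in SDS buffer at 95°C. First examine cone arrestin and rhodopsin beside an unexpanded section for signs of damage. Next confirm that gel diameter has increased about 4.2 times, with centrin inside the axoneme and CEP290 outside. Finally, image your rim protein at identical settings. Prefer intact cones with adequate signal over brighter fragments.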